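A bacterial geneticist would naturally assume that cells growing in gentamicin have taken up the gentamicin marker just offered to them. But a kanamycin cassette already in the strain can give partial protection, possibly because its enzyme acts weakly on both drugs. Untransformed cells then pass as successes.

A yeast biologist likewise assumes that enzymes supporting equal growth are equally good. Yet an old deletion strain can impose its own speed limit, possibly through rearrangements left by earlier engineering, and hide large differences. Both researchers are reading the stock's past as the experiment's result.

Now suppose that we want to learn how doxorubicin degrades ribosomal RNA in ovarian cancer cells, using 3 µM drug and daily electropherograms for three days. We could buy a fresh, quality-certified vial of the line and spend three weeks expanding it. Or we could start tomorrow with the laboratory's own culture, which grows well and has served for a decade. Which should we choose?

The second option brings ten years of unexamined history, and anything gained in that time will be confounded with our treatment. Like the resident cassette, a Mycoplasma infection could supply something that looks like success. Like the yeast defect, it could conceal the true response. The particular fact you need is that clean treated cells typically give diffuse fragments, while infected ones can give a few sharp bands, by an unknown mechanism. We might go hunting for a precise nuclease on false grounds.

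Take the fresh vial, and don't be disappointed by a smear that increases with exposure while controls stay intact. Infection, unlike those inherited traits, can also arrive next week. So whichever stock you use, sharp bands call for Mycoplasma PCR on the cultures that produced them, before any mechanistic claim. If it is positive, repeat in clean or cured and retested cells, and study specific cleavage only if the bands remain.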